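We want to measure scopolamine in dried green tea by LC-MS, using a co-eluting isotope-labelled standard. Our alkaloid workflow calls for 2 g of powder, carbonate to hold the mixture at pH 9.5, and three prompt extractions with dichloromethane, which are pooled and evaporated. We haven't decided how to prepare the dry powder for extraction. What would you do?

Most people would worry about tea suppressing ionization, but your co-eluting standard corrects that bias. The customary preparation is to wet the powder, which creates a layer that you will later pour away. Such a step costs you whatever prefers that layer, and for an organic base the preference depends heavily on charge. In citrate QuEChERS, near pH 5, scopolamine is over 99% protonated. That probably explains why water lowers its signal there, and why acetonitrile alone, shaken for 30 minutes, is the better starting point for that method.

Your partition is at pH 9.5, about two units above scopolamine's pKa of 7.6. Roughly 99% will be uncharged, and successive portions of dichloromethane will collect it, as in any classical alkaloid extraction. Add your standard, wet the powder with water in the ordinary way, bring it to pH 9.5 and carry on with your three extractions.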